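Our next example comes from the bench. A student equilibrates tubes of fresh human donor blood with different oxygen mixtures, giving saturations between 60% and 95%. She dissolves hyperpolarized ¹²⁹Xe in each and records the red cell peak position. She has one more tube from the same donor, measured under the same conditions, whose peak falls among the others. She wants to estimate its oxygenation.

The standard approach reads saturation from a rising calibration curve, and its weakness is that the curve does not carry across species. In pigs, the shift falls with oxygenation and seems to go on falling after arterial saturation, so it needs its own calibration against oxygen pressure. But these tubes hold human blood, below full saturation, which is just where the standard relationship belongs. She should plot shift against measured saturation, fit a smooth increasing curve, and read off her unknown. Here a higher shift does mean higher saturation.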